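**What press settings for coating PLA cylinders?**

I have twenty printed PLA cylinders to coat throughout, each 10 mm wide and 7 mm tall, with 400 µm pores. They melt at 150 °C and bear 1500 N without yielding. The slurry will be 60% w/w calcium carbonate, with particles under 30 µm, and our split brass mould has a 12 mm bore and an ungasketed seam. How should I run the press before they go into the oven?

**Best answer**

You might expect the scaffold to sieve out the powder, but its openings are more than thirteen times wider than your largest particles.

The less obvious issue is that you are pressurising a concentrated suspension in something that isn't watertight. Two processes then start together, with the mixture advancing into the voids and its liquid seeping away. If seepage gets far enough ahead, what is left is too viscous to advance.

Your seam is the leak, and a customary 1 mm/min would give it five minutes to work over a 5 mm stroke. That probably accounts for the poor coating at 1–5 mm/min, although the explanation is still a hypothesis. You could see water emerge, reach full load, and yet waste all twenty cylinders.

Plunger speed is what determines filling here, so add about 1 mL of slurry and press in displacement control at 100–200 mm/min. Go straight to 1200 N, about 10 MPa, and stop. Going faster gains nothing. Leave the packed powder in place, heat at 155 °C for 45 minutes, cool, sonicate for 30 minutes and dry. Rehearse on a spare, and cure any overshoot by triggering the stop earlier while leaving the speed alone.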